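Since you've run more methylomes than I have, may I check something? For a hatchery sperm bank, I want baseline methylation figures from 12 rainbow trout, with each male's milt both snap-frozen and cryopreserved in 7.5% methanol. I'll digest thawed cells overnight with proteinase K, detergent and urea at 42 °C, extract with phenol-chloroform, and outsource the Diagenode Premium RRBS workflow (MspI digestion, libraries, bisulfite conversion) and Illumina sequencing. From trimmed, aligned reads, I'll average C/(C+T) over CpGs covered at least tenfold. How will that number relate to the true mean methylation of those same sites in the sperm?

I picture a CpG inside a trout sperm, tightly packed in a nucleus that is neither replicating nor transcribing. Methanol exposure, freezing and thawing may damage membranes or nick DNA, but the methyl group is stable and there is little opportunity for enzymatic change before lysis. Overnight, detergent, urea and proteinase K strip away its packaging. Trout protamines lack the disulfide crosslinks of mammalian ones, so it should emerge accessible without a reducing agent.

Next, MspI cuts whether or not the CpG in its site is methylated. End repair adds artificial cytosines at fragment ends, which could bias those positions, but standard RRBS trimming removes them.

Then comes bisulfite. An unmethylated cytosine that escapes conversion will read as methylated, so could that inflate the mean? Conversion is normally around 99% or better, and only the unmethylated fraction is vulnerable. Taking a rough true level of 85% for these heavily methylated sperm, even 2% failure adds just 0.3 percentage points. A three-point error would need 20% failure, which the kit's spike-in controls would reveal. Occasional conversion of methylated cytosines pulls the other way, perhaps by a point or two.

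I expect your average to closely match the true mean at those sites, within roughly one or two percentage points, for both storage methods. I'd go ahead, asking the provider for the spike-in results and RRBS-mode trimming, and label the figure as the mean over covered RRBS CpGs.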